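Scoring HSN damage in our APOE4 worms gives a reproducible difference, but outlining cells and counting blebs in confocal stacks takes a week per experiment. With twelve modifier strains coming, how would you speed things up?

I'd replace outlining with a quick, blinded damage score for each animal. Use three or four grades, such as normal, a few blebs, extensive beading, and broken or missing, with example images for each. Confirm missing cells by DIC, since APOE4 can dim GFP. Have a Fiji macro make maximum projections with identical display settings and coded filenames, and open the full stack only for ambiguous cases. At 15 seconds each, 400 animals take under two hours.

Separately, score the axon's path from soma to vulva, which can track dysfunction in young adults. Running ventrally, directly or after an anterior stretch, is normal. Extra turns, 45° stretches and hooks aren't.

First, try both on an experiment you've already measured. If a score recovers the APOE4 difference, tracks bagging in unsterilized siblings and agrees with a colleague's, it's good enough for screening.

Run the modifiers in batches of four, each with its own APOE4 and control animals, at the age when your difference is clearest. Use FUdR from L4, since internal larvae may distort HSNs. Start with about 30 animals per strain in three independent runs, and save detailed measurements for the best hits, since coarse grades can understate partial rescue.

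If confocal time then becomes the bottleneck, score directly on a widefield microscope at 40x or 63x. If you need continuous measurements, trace proximal axon length. You can automate soma outlines with Fiji thresholding, or Cellpose when brightness varies, but modifiers like ptl-1 deletion alter apparent soma size by themselves. Automated bleb counting takes more tuning because gut granules and normal varicosities near the vulva get counted too.

If your strain retains eggs, an afternoon of counting them can help you choose which modifiers to image first, though behavior and morphology won't always agree.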